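A biochemist seeing evenly spaced lumps on purified septin filaments would assume that they were protein domains. From my reading, they are probably bacterial lipid, which inherits the spacing of its binding sites. It would take a chemical test to settle what they are.

Pollen counters have similar trouble. Software takes small stained blobs, probably expelled cytoplasm, for viable grains. Some genotypes have more blobs, so a difference in viability can be invented. In both cases, something gets its name from how it looks.

Now for my own job.

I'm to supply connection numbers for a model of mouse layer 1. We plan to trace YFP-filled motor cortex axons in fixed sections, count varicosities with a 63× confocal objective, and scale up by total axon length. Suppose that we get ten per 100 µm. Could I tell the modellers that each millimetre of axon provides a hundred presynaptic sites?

My only evidence would be a bulge in a profile, and whatever else makes that bulge gets counted too. Mitochondria and hollow thickenings are my lipid lumps and pollen blobs. They would make this input too strong in the model. Pollen blobs can be filtered by size, but no size range is known to guarantee a synapse. Neither example warns me of the opposite error, either: synapses on unswollen shaft go uncounted.

So I could claim a hundred varicosities per millimetre, and no universal factor converts that to presynaptic sites. Labs' results are mixed, from roughly two thirds synaptic to over nine tenths, and nobody has separated pathway from method.

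I should check our axons by correlated electron microscopy, measuring p, the share of swellings with synapses, and s, the share of sites we detect. The model then gets 100p/s sites per millimetre. Until then, I'll send the raw density with a labelled sensitivity range. Assuming p of 0.55–0.95 and s of 0.75–0.95 gives about 58–127, and I'll ask them to run both ends.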